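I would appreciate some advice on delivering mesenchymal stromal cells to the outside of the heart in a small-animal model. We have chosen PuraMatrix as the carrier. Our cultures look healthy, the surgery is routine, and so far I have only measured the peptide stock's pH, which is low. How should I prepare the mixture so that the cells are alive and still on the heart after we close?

Use the peptide without neutralizing it. Once mixed with cells in Hanks' balanced salt solution (HBSS), it sits at pH 4–5, which stromal cells generally tolerate for an hour. Correcting it first with NaOH creates aggregates and kills more cells. You can recover viability by sonicating the aggregates, but expect nearly all of that material to leave the heart within an hour.

Aim for 0.8–1.0% final peptide, because thinner gels hold poorly and 1.2% harms cells. Stock volume equals final volume times target concentration divided by stock concentration. For a rat, thin the 2.5% stock by sonication and make 26 µL up to 40 µL at about 10% sucrose. When the heart is exposed, gently combine this with a million cells in 40 µL of HBSS and spread it drop by drop.

The evidence on neutralization is limited, so compare your own cells' viability with saline controls at 10 and 60 minutes. Also confirm that labeled cells remain an hour after chest closure. Sticking to a tilted slide does not prove that a gel will stay on a heart.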